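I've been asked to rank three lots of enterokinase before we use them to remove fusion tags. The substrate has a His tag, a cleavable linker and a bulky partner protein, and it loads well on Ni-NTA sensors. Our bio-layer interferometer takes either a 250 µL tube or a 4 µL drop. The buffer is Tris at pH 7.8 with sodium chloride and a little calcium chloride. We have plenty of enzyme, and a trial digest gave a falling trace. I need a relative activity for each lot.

I'll run the washes and digestion in tubes as usual and compare blank-corrected initial slopes.

The vessel would matter if I were working near pH 5.5. Acid weakens the hold of a His tag on nickel, so intact substrate leaches into a tube and looks like cleavage. The remedy there is to wash in a tube, then do the final wash and digestion in 4 µL drops, where net loss essentially stops. My buffer is at pH 7.8, however, and has no chelator. The tag should hold well, and I have enough enzyme to fill tubes, which also spares me any worry about evaporation.

I'll use the same buffer and shaking speed throughout.

1. I'll record a 30-second baseline in a 250 µL tube.
2. I'll load substrate to saturation, aiming for the same height on every run.
3. I'll wash for 60 seconds in a tube to remove excess protein, then record 30 seconds in a fresh tube of buffer.
4. I'll move the sensor into a tube of diluted enterokinase.
5. I'll fit the early straight portion, starting with about 2 to 10 seconds and adjusting the window as needed.
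6. I'll calculate the rate as −Δsignal/Δtime in nm/s and subtract the rate from a loaded sensor in buffer alone.

That blank should be nearly flat, as should a run with inactivated enzyme. A short dilution series will show where rate is proportional to enzyme concentration, and I'll compare replicate runs of all three lots at one concentration in that range.

The traces needn't return to the starting baseline, because the tagged fragment stays bound. I'll report each lot relative to the most active one. Km and kcat would need another assay, since the substrate concentration on the sensor is poorly defined.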